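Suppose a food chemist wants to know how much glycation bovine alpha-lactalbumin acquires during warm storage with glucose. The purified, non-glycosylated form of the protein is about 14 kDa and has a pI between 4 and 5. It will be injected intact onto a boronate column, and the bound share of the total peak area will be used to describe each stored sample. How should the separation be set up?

A quick run in the customary 250 mM ammonium acetate could credit the sample with sugar it does not carry. At least one small, acidic, non-glycosylated protein gives a large bound peak in that buffer even when barely glycated, probably through nonspecific retention. Magnesium chloride also enlarges its peak. At 100 mM, its background falls to a few percent, and little glycated material escapes.

Alpha-lactalbumin is similar enough to warrant checking. Begin with 100 mM ammonium acetate, pH 8.6, without magnesium. Go no lower, since repeatability suffers. Elute with 400 mM sorbitol in the same buffer, and wash with 100 mM acetic acid.

Run unstressed and stored protein in duplicate at both 100 and 250 mM. Bound area remains an estimate, because some unglycated variants can bind even in the weaker buffer. If the control stays high, or the stored sample no longer exceeds it, examine both fractions by intact mass spectrometry.

Keep 250 mM if the control already binds little there. Otherwise, adopt 100 mM once it gives a control of a few percent and a repeatably higher stored sample.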